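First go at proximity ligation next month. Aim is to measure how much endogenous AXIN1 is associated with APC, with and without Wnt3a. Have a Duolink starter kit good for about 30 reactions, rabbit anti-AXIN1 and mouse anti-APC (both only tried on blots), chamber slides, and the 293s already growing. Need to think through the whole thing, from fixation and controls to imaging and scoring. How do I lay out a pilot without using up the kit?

Check your cells and both antibodies by ordinary immunofluorescence first, then spend about eight reactions on a pilot. 293s express adenoviral E1B-55k, which can gather AXIN1 and APC into a large perinuclear aggregate, so PLA could report proximity unrelated to normal complexes. Not every culture shows these bodies. Specificity is the other risk, since AXIN1 is scarce and many APC antibodies stain nonspecifically.

1. Seed on poly-D-lysine for 50 to 70% confluence. Fix in 4% PFA for 15 minutes and permeabilize in 0.2% Triton for 10.
2. Try each primary at 1:100, 1:300 and 1:1,000 on control and siRNA-treated cells at 48 to 72 hours, confirming knockdown by blot. Choose the dilution that separates them best. If none does, try cold methanol, then another antibody.
3. Co-stain AXIN1 with mouse anti-E1B-55k. If they share aggregates, I'd switch to a line with intact Wnt signaling and no E1B-55k.
4. Run eight PLA wells: two mock, two Wnt3a, AXIN1 knockdown, APC knockdown and each primary alone with both probes. Give the other wells control siRNA. Start with 100 ng/mL Wnt3a for an hour, and confirm the response by phospho-LRP6 blot.
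5. Check that your probes are anti-rabbit and anti-mouse, one PLUS and one MINUS. A 40 µL reaction covers about 1 cm², so remove the chambers and ring each well with a hydrophobic pen.
6. Block and apply primaries overnight at 4°C. The usual fluorescence protocol is then 60 minutes with probes, 30 for ligation and 100 for amplification, all humidified at 37°C. Never let the wells dry.
7. Choose fields on DAPI and take 63x stacks at 0.5 µm steps with fixed settings. Count dots per cell in at least 100 cells per well, using one threshold throughout. If you keep the 293s, counterstain after PLA with directly labeled anti-E1B-55k and score signal on or inside aggregates separately. Dilute the primaries if dots merge elsewhere.

Go ahead if both knockdowns cut counts substantially and single-primary wells are nearly blank. The remaining 22 reactions cover three independent experiments of six wells, with spares. Aggregates would pass those controls, so in 293s include E1B-55k knockdown with and without Wnt3a, and later confirm in another line. If the controls fail, use co-immunoprecipitation, preferably in cells lacking E1B-55k.

PLA gives relative proximity, so it won't tell you the fraction of AXIN1 bound. Blot total AXIN1 alongside, because Wnt promotes its degradation over a few hours, and fewer dots could just mean less protein.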